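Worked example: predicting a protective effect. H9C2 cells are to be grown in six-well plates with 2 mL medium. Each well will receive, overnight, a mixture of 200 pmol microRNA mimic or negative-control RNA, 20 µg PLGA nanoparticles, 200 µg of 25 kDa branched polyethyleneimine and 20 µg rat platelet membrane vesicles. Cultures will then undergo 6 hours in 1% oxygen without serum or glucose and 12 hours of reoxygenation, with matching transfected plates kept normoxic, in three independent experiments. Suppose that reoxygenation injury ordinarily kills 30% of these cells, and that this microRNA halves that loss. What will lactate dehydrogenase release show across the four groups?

Taken at face value, your assumptions give roughly 30% injury-related LDH release with control RNA, 15% with the mimic, and low baselines in both normoxic groups. That requires the cells to survive transfection, so the delivery mixture needs checking first.

Your 200 µg of 25 kDa branched PEI in 2 mL is 100 µg/mL. This polymer disrupts plasma and mitochondrial membranes, and commonly kills cultured cells at roughly 10–30 µg/mL over such an exposure. Could the other ingredients mask it? The 200 pmol of duplex is about 2.7 µg of RNA, carrying around 8 nmol of phosphate, against about 4,600 nmol of PEI nitrogen. That is an N/P ratio above 500, where about 10 is usual. The 40 µg of PLGA and membrane could bind only a small part of the excess, and serum would offer only partial protection. With no step to remove free PEI, most cells will probably die overnight, whichever RNA they receive.

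The timing could also disguise this. LDH released overnight will be discarded when you change to the starvation medium, along with detached cells. The final supernatants could therefore contain little LDH simply because few cells remain. Your normoxic plates share the same transfection, so they provide no healthy reference.

I expect all four groups to be dominated by PEI toxicity, with little separation and no interpretable 30% versus 15% difference. LDH will be high in any medium retained from transfection, but probably low and erratic after medium changes, with very low total-lysis values. This would say nothing about whether the microRNA protects. Reduce PEI to roughly 3–5 µg per well, or wash unbound polymer from the particles, and confirm mimic delivery and viability against untransfected cells, including LDH in the overnight medium. Only then should you expect the halving to appear.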